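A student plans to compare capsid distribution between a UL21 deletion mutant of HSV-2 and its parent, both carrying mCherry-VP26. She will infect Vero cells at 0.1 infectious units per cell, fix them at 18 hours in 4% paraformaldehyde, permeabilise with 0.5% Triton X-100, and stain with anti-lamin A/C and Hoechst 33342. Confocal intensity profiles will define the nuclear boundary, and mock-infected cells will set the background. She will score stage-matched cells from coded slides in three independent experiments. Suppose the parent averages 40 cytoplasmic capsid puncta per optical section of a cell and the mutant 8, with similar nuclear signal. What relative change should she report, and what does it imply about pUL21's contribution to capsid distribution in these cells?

The mutant has 8/40, or 0.2, times as many cytoplasmic puncta as its parent. Similar nuclear signal in stage-matched cells suggests that both viruses produce and import comparable amounts of capsid protein, so a generally weaker infection is a poor explanation for the difference.

One might wonder whether mCherry on VP26 changes how capsids behave. Such a tag can modestly reduce viral fitness, but both viruses carry the same fusion, so that cost applies to both sides of the ratio. To create the difference, the tag would have to impair capsids severely only when pUL21 was absent. Nothing here suggests that, and the parent's 40 puncta per section show that tagged capsids reach the cytoplasm readily. The difference can reasonably be assigned to the deletion.

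The lamin boundary separates nuclear from cytoplasmic puncta, mock cells set the detection threshold, and coded slides guard against scoring bias. At such a low inoculum, the capsids seen at 18 hours will be overwhelmingly progeny. Her uncertainty estimate should come from the three independent experiments, with each experiment treated as one replicate.

She should report an 80% reduction, or fivefold fewer cytoplasmic capsid puncta per cell section, in the mutant. This implies that pUL21 is needed for efficient accumulation of capsids in the cytoplasm of Vero cells at 18 hours, consistent with a role in promoting nuclear egress, although some capsids get out without it.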